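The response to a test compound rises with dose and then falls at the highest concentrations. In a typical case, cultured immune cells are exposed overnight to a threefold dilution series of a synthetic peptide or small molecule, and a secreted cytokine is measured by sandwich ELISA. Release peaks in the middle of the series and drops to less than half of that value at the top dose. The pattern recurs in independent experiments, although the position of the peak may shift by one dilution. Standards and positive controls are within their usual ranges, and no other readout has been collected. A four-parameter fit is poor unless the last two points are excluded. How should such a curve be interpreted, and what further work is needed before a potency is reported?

The curve should be treated as reproducibly bell-shaped, with toxicity at the highest doses as the leading explanation until viability has been measured. Cells that die early in an overnight exposure have little time to secrete. A peak that moves by one dilution is ordinary variation.

The next candidates are precipitation or aggregation of the compound, and solvent effects if the vehicle rises with dose. The compound may also interfere with the ELISA, which normal standards would not reveal. A hook effect from excess cytokine is mainly a concern in one-step assays. True biological downturns, through negative feedback or receptor desensitisation, do occur, but are credible only once these alternatives are excluded.

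One repeat can separate most of them. Use twofold steps around the peak, keep the vehicle constant (ideally at or below 0.1% for DMSO), and collect supernatants at four to six hours as well as overnight. Measure viability in the same wells by ATP content or a dead-cell stain, and inspect the top doses for precipitate in cell-free medium. Assay the supernatants neat and diluted tenfold, and spike a known amount of cytokine into medium containing the top dose. Stored supernatants can be checked straight away.

Falling viability or precipitation sets the upper limit of the usable range. Spike recovery outside roughly 80 to 120%, or a higher corrected result after dilution, indicates an assay problem, usually resolved by diluting further. If all these checks pass, cytokine mRNA and a second cytokine help establish whether the response is really being suppressed. For IL-1β, death can itself accompany release, so viability needs interpreting across the whole curve.

A strongly hydrophobic peptide made up in water may remain partly as microparticles, which can understate its potency and may themselves trigger IL-1β release from macrophages. This may not hold for every peptide or preparation, so look for particles at 200× and, if they are present, compare with powder dissolved directly in neat DMSO, at matched final solvent.

Points should be excluded only on independent evidence, and still shown. If the remainder reach a plateau, report an EC50 with its confidence interval from at least three experiments. Otherwise, report the lowest effective concentration and the peak dose and response, or a clearly labelled apparent EC50, because a truncated maximum tends to exaggerate potency.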